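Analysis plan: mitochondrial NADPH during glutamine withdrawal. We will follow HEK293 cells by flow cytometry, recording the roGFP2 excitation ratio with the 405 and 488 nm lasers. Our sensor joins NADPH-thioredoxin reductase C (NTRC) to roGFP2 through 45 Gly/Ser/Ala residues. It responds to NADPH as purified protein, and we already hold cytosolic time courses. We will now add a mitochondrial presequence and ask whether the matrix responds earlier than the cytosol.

The primary construct will carry a 30-residue linker behind the ordinary cytochrome c oxidase subunit 8 presequence. Shortening preserves the NADPH response, whereas the 45-residue version can remain cytosolic despite its presequence. A cytometer would not reveal this, and we would compare cytosol with cytosol. Stronger presequences and new linker compositions are untested remedies. Because the evidence is qualitative and limited to this sensor, we will build both lengths with the same presequence and image them against a mitochondrial marker. Only a variant that localizes and still senses NADPH will enter the analysis.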